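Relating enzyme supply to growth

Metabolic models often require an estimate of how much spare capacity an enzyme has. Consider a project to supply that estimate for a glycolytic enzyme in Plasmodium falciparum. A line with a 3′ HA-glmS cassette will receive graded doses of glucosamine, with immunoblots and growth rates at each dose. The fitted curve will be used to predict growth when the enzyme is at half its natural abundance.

Each band reflects two things: the level set by inserting the cassette, and the fraction that glucosamine leaves. At pfut, insertion more than doubles expression, though the size and direction of shifts elsewhere remain unsettled. With a doubled baseline, an apparent halving is simply natural abundance, and the model would exaggerate spare capacity.

Grow the untagged parent alongside at every dose, including zero, recording growth in both lines. Quantify stage-matched samples with an antibody to the enzyme itself, since anti-HA misses the parent. Divide every abundance by the untreated parent's, and fit the curve on that scale.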